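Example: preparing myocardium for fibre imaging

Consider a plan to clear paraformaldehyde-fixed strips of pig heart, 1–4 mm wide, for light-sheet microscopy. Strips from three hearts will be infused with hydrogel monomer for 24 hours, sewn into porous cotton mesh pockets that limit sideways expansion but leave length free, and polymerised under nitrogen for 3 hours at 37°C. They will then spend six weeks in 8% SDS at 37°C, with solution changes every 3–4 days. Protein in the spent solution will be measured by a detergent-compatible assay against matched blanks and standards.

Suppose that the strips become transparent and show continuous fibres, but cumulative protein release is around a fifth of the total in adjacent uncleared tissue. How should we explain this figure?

Fixation and hydrogel embedding anchor most protein, but SDS gradually extracts molecules that are poorly crosslinked, along with the lipids. Could the cotton have weakened that anchoring? The monomer has already entered the tissue before the pocket is fitted, and bonding occurs throughout the strip. Cotton is largely inert cellulose, touches only the surface and lets solution through, so it should have no appreciable effect.

Losing about a fifth is plausible as the ordinary cost of six weeks in warm 8% SDS, particularly in muscle rich in soluble proteins such as myoglobin. Roughly four-fifths remains, and the continuous fibres indicate that the structure needed for imaging has survived.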